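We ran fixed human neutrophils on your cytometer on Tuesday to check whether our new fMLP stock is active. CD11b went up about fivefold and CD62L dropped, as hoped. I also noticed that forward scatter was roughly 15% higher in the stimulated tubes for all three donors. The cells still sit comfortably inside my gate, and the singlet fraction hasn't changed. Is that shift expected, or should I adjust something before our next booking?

Yes, that shift is expected, and you don't need to adjust anything. Neutrophils polarise, ruffle and swell slightly within minutes of seeing fMLP, and fixation preserves enough of that change to raise forward scatter. It is the basis of the standard flow cytometry shape change assay. Together with the CD11b increase and CD62L loss in all three donors, it tells you that your stock is active, while the unchanged singlet fraction argues against aggregation.

Keep the same detector settings and gate for your next booking. Use the same stimulation time, fixative and interval between fixing and acquisition too, since each affects scatter. I would still judge activity by CD11b and CD62L, which give you a much wider window. Forward scatter also depends on shape and refractive index, so the shift doesn't mean that the cells are 15% larger.

If you haven't already, freeze the stock in single-use DMSO aliquots at -20°C or below, and save Tuesday's template and fold changes as a reference for the next batch.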